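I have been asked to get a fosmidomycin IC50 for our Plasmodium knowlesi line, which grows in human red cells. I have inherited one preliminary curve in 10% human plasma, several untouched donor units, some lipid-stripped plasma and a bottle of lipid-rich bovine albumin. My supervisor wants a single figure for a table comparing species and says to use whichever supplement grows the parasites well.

Growth won't settle this choice. P. falciparum salvages external prenols, which matters only once its isoprenoid synthesis is blocked. Just 10% plasma blunts fosmidomycin, probably by supplying geranylgeraniol, and stripping it cuts the IC50 to about a third. That estimate is thinly supported even for falciparum, so I must test it in knowlesi. Otherwise I could report a medium difference as a species difference.

I'll strip half of each donor's plasma, dialyze away the solvent and give that medium 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. After confirming growth, I'll center twofold dilutions on a third of the preliminary IC50, reaching sixteenfold each way and widening if a plateau is missing. Both halves will run together, and I'll take the geometric mean of the donors' whole-to-stripped IC50 ratios. Wells with 5 µM geranylgeraniol and higher drug doses will test for rescue.

I can't call either alternative salvage-free. The albumin carries geranylgeraniol, and stripped cultures may retain prenols from plasma or red cells. The table needs all species in one stated medium.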